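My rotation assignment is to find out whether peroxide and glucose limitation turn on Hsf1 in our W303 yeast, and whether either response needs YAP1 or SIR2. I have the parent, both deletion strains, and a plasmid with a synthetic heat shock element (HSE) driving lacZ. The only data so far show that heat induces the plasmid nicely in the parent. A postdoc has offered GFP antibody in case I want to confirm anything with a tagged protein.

It is tempting to screen with the plasmid and believe only what a blot confirms. But good heat induction does not tell me what else a reporter can see. HSE-lacZ can pick up peroxide while giving almost nothing for starvation, and Hsp26-GFP and Btn2-GFP can have the opposite preference. Insisting on both could leave me with two false negatives. I need both kinds from the outset, each qualified stress by stress.

First, I will make separate HSE-lacZ, Hsp26-GFP and Btn2-GFP strains in all three backgrounds, placing the tags at the endogenous loci. My readouts will be β-galactosidase per milligram of protein and immunoblot signal relative to actin.

Second, I will work between OD600 0.2 and 0.8, because crowding dulls heat induction and stationary cells already contain plenty of Hsp26. Moving the parent strains from 30°C to 42°C for 20 minutes will check their heat responses.

Third comes the part that matters most, which is running every reporter against both stresses in wild type. The evidence for the blind spots is slim and labs disagree, so I have to check them here. I will bracket 3 mM peroxide for 30 minutes with other doses and times. I will also sample 0.05% and 2% glucose cultures over several hours, anticipating only slight induction. Controls get the same medium change.

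Fourth, I will calculate fold induction as treated divided by matched mock and assign each stress its reproducible responders. A single responder makes a candidate. With none, I can say only that I detected no activation.

Fifth, I will mutate the HSEs in the responding promoters, since Msn2 or Yap1 could drive a native gene without Hsf1.

Finally, I will score the deletions with the assigned reporters, using another stress to show that each still works. For lacZ, heat may suit the YAP1 deletion, but the SIR2 deletion may lose its heat response and need peroxide as its control.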